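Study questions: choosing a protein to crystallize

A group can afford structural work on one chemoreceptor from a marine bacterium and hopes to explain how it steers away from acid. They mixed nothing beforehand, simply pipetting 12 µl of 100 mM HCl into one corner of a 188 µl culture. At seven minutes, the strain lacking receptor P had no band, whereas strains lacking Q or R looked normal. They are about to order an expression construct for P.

Postpone the order until immediate escape has been filmed.

1. Why might P be the wrong target? The dose mixes to 6 mM and can acidify the whole culture, so cells without a band may still sense gradients.

2. What should decide? Supply acid from a microinjection needle at roughly 0.4 pl/min, preserving bulk pH. Compare clearing against wild type over the first 10–30 seconds.

3. Are Q and R excluded? No, they could substitute for each other. Film combined deletions, then choose among receptors whose loss, alone or together, abolishes escape.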